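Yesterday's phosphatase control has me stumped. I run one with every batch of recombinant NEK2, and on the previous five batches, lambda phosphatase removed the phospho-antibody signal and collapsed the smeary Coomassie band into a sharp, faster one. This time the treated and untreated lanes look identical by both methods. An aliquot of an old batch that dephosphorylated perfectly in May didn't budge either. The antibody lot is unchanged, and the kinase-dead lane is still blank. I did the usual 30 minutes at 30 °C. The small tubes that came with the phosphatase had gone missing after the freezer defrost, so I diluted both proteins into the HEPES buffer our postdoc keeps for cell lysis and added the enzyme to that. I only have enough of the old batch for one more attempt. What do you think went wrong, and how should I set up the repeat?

The lysis buffer is almost certainly the culprit. Lambda phosphatase needs manganese, and the missing tubes were its reaction buffer and MnCl2. Lysis buffers also often contain EDTA or EGTA, which bind manganese, and inhibitors such as vanadate, fluoride or pyrophosphate. Ask your postdoc for the recipe, but don't just add manganese, as any inhibitors would remain. The less likely possibility is that the enzyme died during the defrost.

Replace the tubes or make your own buffer: 50 mM HEPES pH 7.5, 100 mM NaCl, 2 mM fresh DTT and 0.01% Brij 35. Add MnCl2 to 1 mM just before use, from a fresh 10 mM stock. For each 50 µl reaction, use 1 to 2 µg of NEK2 and your usual amount of enzyme (200 to 400 units is typical) for 30 minutes at 30 °C. Start from protein stocks that have never seen the lysis buffer.

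Keep the old batch frozen for now, and test the new one in three tubes: no enzyme, your current enzyme, and a fresh or borrowed enzyme. Incubate all three, stop with SDS sample buffer, and run Coomassie and the blot as usual. If your enzyme collapses the band and removes the signal, it was the buffer, and you needn't touch the old batch. If only the other enzyme works, replace yours. If you can't get a second enzyme, test yours on a few micrograms of casein and look for a gel shift, or on pNPP, which turns yellow.

Only spend the old batch if a proven enzyme leaves the new one unchanged. Run both batches side by side, with and without phosphatase, using twice the enzyme for 60 minutes. If only the old one responds, desalt the new prep into reaction buffer to remove carryover such as phosphate or EDTA, and spin out any aggregates before retrying. Freeze the leftover treated and untreated samples in sample buffer as gel references for future batches.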